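Skimming the pretreatment curves, I'd have said that lotilaner only ever blocks fly GABA channels. But when this insecticide first arrives alongside a low dose of GABA, the channel's activator, the current grows. Inhibition comes on later pulses, possibly after the drug shifts from one binding position to another.

My other reading was on bulk rearing of larvae. Moist feeds warm themselves at different times, probably through microbes and larval growth. Two boxes can be far apart in temperature midway and alike at harvest, so the diet gets credit or blame for what heat may have done.

I see no common mechanism, only a common logic: the eventual state doesn't tell me the route.

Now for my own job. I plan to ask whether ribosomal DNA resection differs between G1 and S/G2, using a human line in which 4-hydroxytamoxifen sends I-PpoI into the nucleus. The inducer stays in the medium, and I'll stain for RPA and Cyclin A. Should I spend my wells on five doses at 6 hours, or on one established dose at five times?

All five doses would be read after long, unbroken exposure, like the pretreated channels. And my two stages could behave like the feeds, parting and then meeting again. I'd then conclude that stage hardly matters.

There are grounds to suspect it. When I-PpoI is delivered as mRNA, resection stays mostly within S/G2 for the first 2 hours and spreads to G1 from about 4, possibly because sites are cut over and over. Induction needn't keep that timetable, so I have to locate my own window.

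I'll take one dose and fix at 0, 1, 2, 4 and 6 hours, adding γH2AX so that uncut cells can't pass for non-resecting ones. My main comparison will be the earliest sample with clear damage in both stages and RPA above background in S/G2, provisionally 1 or 2 hours. Any delayed G1 rise will get its own interpretation.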